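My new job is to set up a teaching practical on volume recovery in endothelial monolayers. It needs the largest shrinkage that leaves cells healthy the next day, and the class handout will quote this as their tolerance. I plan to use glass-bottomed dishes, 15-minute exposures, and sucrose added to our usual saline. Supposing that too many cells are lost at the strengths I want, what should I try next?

My instinct would be to weaken or shorten the treatment. But both adjustments keep the same means of producing the effect, and if the means is itself harmful, turning it down brings an improvement without exposing the cause. I'd feel that I had found the boundary of safe shrinkage when I might have found only the boundary for sucrose. The handout would then make the cells sound more fragile than they are.

It happens that attached endothelial cells can come off worse in sucrose than in NaCl at matching nominal osmolality. Nobody has established why, and some labs find otherwise, so I need my own comparison.

I'll first check my solutions, because concentrated sucrose exerts more osmotic effect than an ideal calculation predicts. Then I'll run paired sucrose and NaCl dishes in steps of 500 mOsm/kg, with equal timing and washes, looking for detachment as well as next-day yield. If salt does better, the handout will say that apparent tolerance depends on the solute. The limit I quote will be one that the cells withstand in both.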